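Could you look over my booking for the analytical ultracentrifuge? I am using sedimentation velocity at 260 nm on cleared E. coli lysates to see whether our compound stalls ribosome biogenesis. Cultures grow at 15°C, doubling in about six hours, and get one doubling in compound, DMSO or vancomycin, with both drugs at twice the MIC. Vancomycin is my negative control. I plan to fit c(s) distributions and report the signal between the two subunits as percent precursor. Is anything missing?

Plan for your vancomycin sample to show a species near 40S alongside 30S, 50S and 70S. That exposure can generate one, possibly through lysis, although the evidence is limited and the amount unpredictable. Your instrument separates by sedimentation just as a sucrose gradient does, so your integration window would count this material together with real 50S precursors. The most valuable change is to sample much earlier.

1. Confirm that your MICs apply at 15°C. Add a chloramphenicol arm, since translation inhibitors also create abnormal particles, and harvest all four arms at every time.

2. Collect at about four minutes, one hour and six hours. Old ribosomes dominate absorbance early on, so give parallel cultures [14C]-uridine with the drug and read preparative gradients for both counts and A260. A species that appears only late may be damage.

3. Follow turbidity and RNA release. If cells lyse or vancomycin develops its peak, make your comparison at an earlier time.

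4. Use primer extension on gradient fractions to calculate immature/total 5′ ends for each rRNA. Compare matching DMSO fractions, because normal free 30S contains plenty of unprocessed 16S. Assign each peak to a subunit from absolute 16S and 23S amounts.

5. Quantify its proteins by mass spectrometry against 15N-labeled ribosomes. Degradation can also remove late-binding proteins, so look for assembly factors such as DeaD and RbfA.

6. Wash out the drug and chase with a 1000-fold excess of unlabeled uridine for about three hours. Productive precursors will pass their label into mature particles. Chase the DMSO culture too, since leftover label can keep entering ribosomes for roughly half an hour.

7. Before calling the effect direct, verify that bulk translation, cell-free translation and ribosomal protein synthesis continue above the MIC.

Until then, label your integral "material between the subunits."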